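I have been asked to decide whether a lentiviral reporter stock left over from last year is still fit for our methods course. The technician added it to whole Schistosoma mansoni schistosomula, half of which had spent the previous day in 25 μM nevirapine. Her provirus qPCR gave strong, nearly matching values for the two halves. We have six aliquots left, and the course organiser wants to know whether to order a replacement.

My first impulse is to discard the stock, but good vector would probably give this result too. Intact schistosomula can keep their full provirus signal under antiretrovirals, even nevirapine, which needs no activation. Trying another drug would therefore settle little. I will compare DNase-treated vector with an equal dose heated at 65°C for two hours, then sequence vector–genome junctions. I will keep the stock if heating abolishes the signal and the vector's terminal CA directly meets worm DNA. Evidence for the drug insensitivity is limited, so these direct checks must decide.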